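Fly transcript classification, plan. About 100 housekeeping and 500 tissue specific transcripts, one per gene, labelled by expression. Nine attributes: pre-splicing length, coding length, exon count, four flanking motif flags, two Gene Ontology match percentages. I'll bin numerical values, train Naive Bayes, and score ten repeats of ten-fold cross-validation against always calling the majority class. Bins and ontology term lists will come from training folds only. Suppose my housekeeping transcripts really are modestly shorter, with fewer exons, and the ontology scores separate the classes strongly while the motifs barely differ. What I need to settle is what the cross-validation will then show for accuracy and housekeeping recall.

I start with the baseline: always calling tissue specific gets 500 of 600 right, or 83.3%, with zero housekeeping recall. To improve on that, a housekeeping call needs enough evidence to overcome prior odds of five to one. Modest length differences would rarely supply it, but strongly separated ontology scores should.

That makes me look at what building the term lists does besides summarising function. Using all genes would leak the labels, but training-only lists prevent this. Training genes still contribute their own terms, so their scores can look cleaner than those of held-out genes. This would seriously reduce recall if most terms were unique to single genes. With about 90 housekeeping genes per training set sharing functions such as translation and core metabolism, I expect only a modest loss, which the cross-validation will honestly include.

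Next I consider binning. Equal-width bins could crowd most of the skewed lengths together, and an empty bin could give a zero probability that vetoes a class. The first would only blunt already weak attributes, and ordinary Laplace smoothing handles the second. Neither should erase a strong ontology difference.

Naive Bayes will also count related evidence more than once, since the lengths and exon count are correlated, as the two ontology scores may be. That could mislabel some compact tissue specific genes and exaggerate confidence. To overturn the result, though, false positives would have to match the housekeeping genes recovered, which is unlikely with modest size effects and nearly neutral motif flags.

I therefore expect cross-validation to beat the majority baseline clearly, with roughly 90 to 95% accuracy and roughly 70 to 90% housekeeping recall, depending on the overlap in ontology scores. For example, recovering 80 housekeeping transcripts with 20 false positives gives 93.3% accuracy and 80% recall. Most of that gain will come from ontology, so it will apply best to similarly well-annotated genes.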